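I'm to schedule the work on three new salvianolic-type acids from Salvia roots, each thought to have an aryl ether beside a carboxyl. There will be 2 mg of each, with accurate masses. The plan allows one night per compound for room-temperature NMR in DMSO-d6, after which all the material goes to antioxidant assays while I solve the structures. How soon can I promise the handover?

The handover makes one set of conditions my only record of what each molecule contains. But a method can be blind to part of a sample and still give tidy data, and anything it misses will look like something that was never there.

In these acids, aromatic and oxymethine signals can broaden away in DMSO-d6 while the others remain sharp, perhaps through conformational exchange. Their carbons can vanish too. I could draw a trisubstituted ring as tetrasubstituted, and have no material left to correct it.

So the first C–H count is only a lower bound, and the date must allow for a recount. I'll add a few microlitres of D2O to each tube, reacquire, and include any peaks that emerge. I'll also reserve a second night per compound for HSQC and HMBC at about 328 K, in case carbons or correlations are still missing. That means booking six nights, and releasing each sample only when its C–H and exchangeable protons add up to the formula and its carbons are all located.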